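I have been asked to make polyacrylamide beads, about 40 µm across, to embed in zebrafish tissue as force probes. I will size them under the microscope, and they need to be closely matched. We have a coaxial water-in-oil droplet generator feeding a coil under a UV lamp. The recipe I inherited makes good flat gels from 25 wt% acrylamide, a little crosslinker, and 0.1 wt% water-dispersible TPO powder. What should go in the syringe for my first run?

Most people would load the flat-gel recipe, perhaps with extra initiator against oxygen. But this powder is 95% Brij 58, so I would mainly be dosing surfactant. That lowers interfacial tension, and even 0.1 wt% can turn steady dripping into a jet that sheds small, uneven drops. A flat gel could never warn me.

I will screen downward in tenfold steps by photorheology and take the lowest loading that gels reliably. If the rheometer is unavailable, I will start at 0.001 wt% powder: 10 mg in 10 g of water, then 10 mg of that stock per gram of aqueous phase.

The cure has to come from concentration and time. I will keep 25 wt% monomer and illuminate for about 20 minutes, or ten film gel times if that is longer. At 3.6 mL/h total flow, 20 minutes takes 1.2 mL of lit tubing.

These starting values come from another monomer in one device, so I will size 100 beads in oil, looking for a coefficient of variation below 10%, and check conversion by FTIR. If they are undercured, I will lengthen the coil first.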